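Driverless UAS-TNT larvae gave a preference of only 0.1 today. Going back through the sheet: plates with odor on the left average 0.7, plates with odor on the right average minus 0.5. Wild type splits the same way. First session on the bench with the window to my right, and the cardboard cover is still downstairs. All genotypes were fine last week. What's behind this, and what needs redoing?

It's almost certainly the window. Larvae avoid light, so they're pushed left wherever the odor is. Your numbers imply a leftward bias of 0.6 and an odor effect of only 0.1, and wild type doing the same clears TNT.

- Fetch the cover and run a few plates without odor, which should score near zero. If they still go left, check for a temperature gradient or return to your old bench.
- Confirm that wild type is attracted equally with odor on either side.
- Redo all of today's uncovered plates, for every genotype, with fresh larvae. Averaging the sides won't rescue them, because light swamped the odor response.

Last week's data stand. Keep alternating the odor side, since that's what caught this.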